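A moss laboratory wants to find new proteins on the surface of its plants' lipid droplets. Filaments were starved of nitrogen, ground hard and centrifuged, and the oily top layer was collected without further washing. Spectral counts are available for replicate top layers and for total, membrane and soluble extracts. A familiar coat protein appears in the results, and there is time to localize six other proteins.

Counts grow with amount and length, so count/length, divided by the sample's summed quotients, estimates a protein's share. Enrichment divides one share by another. Debris shrinks the numerator, and coat shed during grinding may swell the denominator. A genuine coat protein can thus appear unenriched against every control, so the marker's ratio should neither define a cutoff nor condemn the preparation.

It follows that a high share should qualify by itself. Exclude obvious contaminants and test reproducible proteins from the highest mean share downward, without letting induction or predicted anchors overrule that order. Evidence is thin, so confirm localization with a neutral lipid stain.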